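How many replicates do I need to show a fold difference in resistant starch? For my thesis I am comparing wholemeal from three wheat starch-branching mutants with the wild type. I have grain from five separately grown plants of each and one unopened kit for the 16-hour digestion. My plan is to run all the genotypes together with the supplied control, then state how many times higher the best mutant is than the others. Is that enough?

Get a second lot of pancreatic α-amylase and run the whole comparison with both. Five plants is a reasonable start, but no number of replicates will expose an effect of the enzyme they all share.

Swapping that one reagent can double a wheat wholemeal value while the supplied control and purified starch stay about where they were. The activity on the label won't warn you. Running everything together is only partial protection, since each flour can move by a different factor. Two mutants may look well separated with one lot and nearly alike with the next.

I would organise the work like this.

1. Write down the lot numbers of the enzyme itself, as two kits may contain the same lot. Set aside enough of each to finish.
2. Mill all samples the same way, determine moisture for dry-weight results, and keep at least three biological replicates per genotype.
3. Store aliquots of a normal and a high-amylose wholemeal, and run them with the kit control every time.
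4. Digest identical flours with both lots in several runs, sharing all other reagents.
5. Work out ln(lot B / lot A) for each flour in each run. Average across runs, find the confidence limits, and exponentiate all three numbers. That gives the flour's lot factor and its interval.
6. Convert between lots with one factor only if the flours agree on it. If they don't, or a lot runs out before you can check, remeasure saved flours together.
7. Calculate your genotype ratios within each lot. Where they differ, show both and restrict your conclusion to what they share.
8. To explore a mismatch, purify starch from the same grain and try both lots. If the mismatch disappears, suspect the flour matrix, but still report the flour values.

Severalfold contrasts with the wild type will probably hold. The effect has had little investigation, so it is unclear how often it occurs or which lot to believe.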